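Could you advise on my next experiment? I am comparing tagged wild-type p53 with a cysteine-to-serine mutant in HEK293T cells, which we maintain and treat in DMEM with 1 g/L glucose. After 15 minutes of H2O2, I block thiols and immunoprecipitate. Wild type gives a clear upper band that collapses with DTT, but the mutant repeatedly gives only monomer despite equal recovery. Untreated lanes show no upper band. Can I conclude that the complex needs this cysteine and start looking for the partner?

Yes. A missing peroxide-induced band can mislead when cells are grown in high glucose, which can keep p53 disulfides from accumulating. Yours are already grown and treated at 1 g/L, and wild type responds under identical conditions, so that concern does not apply.

Read the result as showing that the complex requires this cysteine under your conditions. Keep the culture protocol, scale up the pull-down, and send the upper band for mass spectrometry alongside matching gel regions from mutant and untreated samples. Then confirm candidates by blotting with and without DTT.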